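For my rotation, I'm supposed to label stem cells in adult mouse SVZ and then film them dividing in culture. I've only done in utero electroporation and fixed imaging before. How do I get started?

Culture first and label in the dish, since in adults, ventricular electroporation mostly labels the ependymal layer and essentially misses the stem cells that expand in culture. If labeling must happen in vivo, ask for tamoxifen-treated GFAP-CreERT2 or GLAST-CreERT2 reporter mice.

Have someone show you the lateral wall dissection, digest tissue from two or three mice with papain, and grow it in DMEM/F12 with B27 and 20 ng/mL each of EGF and FGF2. After two passages, nucleofect with CAG-H2B-GFP and plate sparsely on laminin-coated glass, because cells inside spheres are hard to track.

Image every 10 minutes for two to three days at 37 °C with 5% CO2, humidity and minimal light, rehearsing overnight on spare cells. These cultures mix stem cells with progenitors, so ask your supervisor whether you need freshly sorted stem cells instead.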